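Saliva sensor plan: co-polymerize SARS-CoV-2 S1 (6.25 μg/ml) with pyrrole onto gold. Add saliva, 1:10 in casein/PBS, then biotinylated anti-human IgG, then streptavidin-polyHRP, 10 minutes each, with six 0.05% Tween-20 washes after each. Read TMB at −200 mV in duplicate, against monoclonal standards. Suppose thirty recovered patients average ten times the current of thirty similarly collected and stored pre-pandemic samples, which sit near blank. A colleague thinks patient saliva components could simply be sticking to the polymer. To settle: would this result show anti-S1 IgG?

Let's trace what has to happen to get current. TMB must be oxidized by peroxidase and then reduced at the electrode. The peroxidase arrives through streptavidin, biotin and anti-human IgG, so we are mainly measuring human IgG that survives the washes.

Our colleague's mechanism is real, since polypyrrole can adsorb proteins and polyHRP would amplify a little stray IgG. But pre-pandemic saliva also contains IgG, mucins and peroxidase, and it meets the same polymer, casein and Tween. Those thirty samples sit near blank, which tells us directly that ordinary saliva sticking, endogenous enzyme activity and adsorption of the detection reagents contribute little. Similar collection and storage also make a handling difference unlikely.

Could recovered patients simply have stickier saliva, or more total IgG? Salivary IgG does vary with gum inflammation and serum leakage, but that variation occurs among controls too. To explain the result, we would need nonspecific binding to be roughly tenfold higher across the patient group, and more if much of the control current is just electrode background. Recovery from a respiratory infection gives us no good reason to expect that, whereas it is well established to produce anti-S1 IgG that reaches saliva.

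We might also ask whether polymerization buries or distorts S1. Some will be hidden, but that would chiefly reduce sensitivity without creating a preference for patient samples. A dose response with the monoclonal standards would confirm that accessible antigen remains.

So yes, we should read this result as showing anti-S1 IgG in the recovered group, with the pre-pandemic samples already answering the sticking objection. An electrode without S1, or competition with soluble S1, would add confirmation, but the reading doesn't depend on it. We should report amounts as monoclonal equivalents, since ten times the current need not mean ten times the antibody.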